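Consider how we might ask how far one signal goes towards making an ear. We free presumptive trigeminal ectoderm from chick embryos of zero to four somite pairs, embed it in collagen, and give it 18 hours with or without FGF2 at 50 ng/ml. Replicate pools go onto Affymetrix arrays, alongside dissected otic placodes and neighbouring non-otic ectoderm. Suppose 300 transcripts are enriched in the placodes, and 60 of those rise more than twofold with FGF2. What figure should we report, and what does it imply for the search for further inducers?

The arithmetic gives 60 out of 300, but its meaning depends on whether the other 240 had a fair chance to respond.

One concern is that trigeminal ectoderm is a stand-in. At zero to four somites, however, it belongs to the shared preplacodal territory and is competent to activate early otic genes such as Pax2 in response to FGF. Presumptive otic ectoderm would already have received inducing signals. For FGF to account for even half the list, the substitution would have to hide 90 responsive transcripts, more than all those detected. Some regional differences are plausible, but that many is unlikely.

Dose and time also deserve a check. FGF2 at 50 ng/ml is roughly 3 nM, comfortably above usual half-maximal concentrations. Tiny explants should consume little, and diffusion through a millimetre of gel takes roughly a few hours. Activity will decay at incubation temperature, but the starting excess provides a margin. At about 90 minutes per somite pair, 18 hours corresponds to roughly 12 to 16 somites, by which time the placode has formed. The exposure therefore suits a comparison with early placodes.

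The figure to report is 20% of placode-enriched transcripts induced more than twofold by FGF2 within 18 hours in competent ectoderm. The exact percentage depends on the cutoff, and it measures sufficiency, so more genes may require FGF. FGF evidently starts only part of the otic programme. The remaining 240 transcripts provide a sensible readout for further inducers, such as Wnt, added with or after FGF2.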